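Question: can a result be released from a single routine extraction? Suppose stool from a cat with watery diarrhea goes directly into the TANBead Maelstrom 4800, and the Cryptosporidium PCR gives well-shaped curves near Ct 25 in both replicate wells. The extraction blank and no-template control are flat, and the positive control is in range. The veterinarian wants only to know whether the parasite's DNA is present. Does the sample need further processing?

Inhibitors from feces delay or suppress amplification, and they do not create a specific signal. They can therefore undermine a negative, while a clear positive stands.

The trouble arises when a directly extracted cat stool shows nothing. On this instrument such extracts can hold a Cryptosporidium PCR back by about six cycles, enough to miss an infection. In that situation, you would add a fixed DNA spike to negative extracts and to water. A gap of more than three cycles would justify a paired trial in which 100 mg of feces is washed in a fume hood with 1 mL of 2:1 chloroform:methanol and the dried solids are extracted. This usually closes the gap by three to four cycles, and is adopted when the gap narrows and known positives amplify no later.

Here, both wells amplify clearly near Ct 25, and the request concerns presence alone. If the extract is inhibited, the target was detected in spite of it. If some DNA was lost in extraction, enough remained. Neither possibility changes the answer, so washing and repeating would only delay the report.

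Follow the normal release procedure.

1. Match the tube and well identifiers to the submission form.
2. Inspect the raw curves for a steady baseline and an exponential rise, and confirm that the replicates agree.
3. Verify that the extraction blank and no-template control are negative, since contamination is a separate route to a signal.
4. Confirm that the positive control meets the run's acceptance limits.
5. Enter the Ct in the laboratory record and word the result qualitatively, as the veterinarian requested.
6. Store the remaining extract under your usual retention policy.

The supposed run meets the acceptance checks, so release it as "Cryptosporidium DNA detected" from the direct extraction.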